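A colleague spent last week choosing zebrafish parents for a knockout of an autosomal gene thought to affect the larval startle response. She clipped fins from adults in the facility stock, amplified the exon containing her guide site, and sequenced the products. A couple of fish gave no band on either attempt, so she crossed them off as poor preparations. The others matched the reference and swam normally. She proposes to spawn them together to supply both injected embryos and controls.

The group spawning should wait. The rejected fish may lack that exon on both chromosomes, and relatives lacking just one copy would give perfect reference sequence. Two such parents could put natural knockouts among her controls, shrinking the apparent effect.

She should retest the blank samples alongside an unlinked locus. If only the target fails, she should suspect a deletion and map it with neighboring amplicons. Every intended parent also needs quantitative PCR of the exon against a single-copy autosomal gene. She can breed fish with calibrated ratios near 1 and should exclude those near 0.5.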